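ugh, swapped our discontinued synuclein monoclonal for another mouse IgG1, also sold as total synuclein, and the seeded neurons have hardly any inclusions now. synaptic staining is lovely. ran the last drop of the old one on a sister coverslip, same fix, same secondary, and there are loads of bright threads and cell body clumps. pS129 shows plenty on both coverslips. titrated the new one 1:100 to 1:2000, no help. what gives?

Most likely the new antibody's epitope is hidden in the inclusions. "Total" usually just means it isn't modification-specific. An epitope in the fibril core, roughly residues 35 to 100, can be accessible in synaptic synuclein and buried in aggregates. Your controls show that the inclusions are there, and more antibody won't uncover them.

Look up both epitopes and the species reactivity. If the new one binds the far C terminus, truncation or phosphorylation near S129 could be removing its site. Also, if you're using human seeds or expressing human synuclein in mouse neurons, check that both clones recognise the same species.

To test masking, try retrieval on spare fixed coverslips, either citrate pH 6 at about 90 °C for 10 to 20 minutes or 70 to 80% formic acid for a minute or so. Both can lift neurons, so handle them gently. Co-stain with rabbit pS129 and include untreated and unseeded controls. If the pS129 threads light up with the new clone, it was masking.

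For routine work, I'd switch to a clone with an epitope near the old one's, and ask for trial samples. Search the old clone name too, as another supplier may still sell it. Meanwhile, count inclusions by pS129, and don't normalise to the new antibody or pool its results with the old one's.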